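An entry requirement that only some genuine candidates can meet will shrink a catalogue without anyone noticing.

When mapping a membrane complex, one can insist that each protein pull its partner out of solution and be pulled out in return. Real subunits often manage only one direction, perhaps because the handle used for capture is hidden.

When preparing root DNA, one can insist on good optical purity. Yet soil-kit extracts with dreadful ratios can amplify, since the light-absorbing contaminants needn't hinder PCR. Both requirements dismiss candidates before a different test can speak for them.

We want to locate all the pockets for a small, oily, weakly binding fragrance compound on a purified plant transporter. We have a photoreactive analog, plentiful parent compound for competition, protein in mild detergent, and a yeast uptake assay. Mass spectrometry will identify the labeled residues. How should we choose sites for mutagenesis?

Insisting on competition would create a similar requirement, and could shorten our map. Thin evidence from channel work shows that a real site can remain labeled with parent in 100-fold excess, possibly owing to tighter probe binding. Suspect the same here. Unlike a trial PCR, no single quick test settles it, so combine evidence.

1. Titrate the probe across its active range, for example 3–100 μM. Favor early plateaus over tall peaks.
2. Compete at low probe concentration, and put protected sites first.
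3. Record reproducible unprotected sites as unresolved, advancing those that saturate and have structural support.
4. Model pockets up to two helical turns from each adduct.
5. Mutate their linings, and measure uptake with and without the compound.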